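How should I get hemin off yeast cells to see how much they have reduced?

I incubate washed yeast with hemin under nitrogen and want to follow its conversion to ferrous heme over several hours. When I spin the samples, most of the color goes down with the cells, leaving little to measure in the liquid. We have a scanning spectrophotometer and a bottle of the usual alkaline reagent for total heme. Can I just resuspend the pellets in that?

**Best answer:** That reagent usually contains 40% pyridine, which makes the ferrous signal climb when applied to cells, so you would overestimate reduction. Damaged cells probably leak reductants, although this is unproven. At 10–20% pyridine, readings stay fairly steady even with NaOH present.

Work anaerobically with fresh, deoxygenated solutions, and leave out ferricyanide.

1. Resuspend each pellet in 600 µL of **10% pyridine in 0.2 M NaOH for only 1–2 minutes**. Do not sonicate or use beads.
2. Spin immediately at full speed.
3. Combine 500 µL of supernatant with 125 µL of phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. Pyridine thus reaches 20% after the cells are gone.
4. Seal 900 µL in a cuvette and scan 500–600 nm four times within 15 minutes. Rising readings suggest leakage, and falling ones suggest oxygen.
5. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan.

After blank and baseline correction, percent reduced is 100 × A557 before dithionite / A557 after. Report its slope against incubation time, since some heme can appear reduced from the start.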